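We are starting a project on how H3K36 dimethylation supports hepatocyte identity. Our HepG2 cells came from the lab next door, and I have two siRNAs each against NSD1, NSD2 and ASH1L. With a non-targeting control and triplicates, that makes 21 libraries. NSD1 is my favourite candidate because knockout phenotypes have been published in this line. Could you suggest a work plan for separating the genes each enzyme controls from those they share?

Most people would transfect all the arms and compare gene lists, but that only works for enzymes the cells contain. Your favourite is probably missing. NSD1 transcript in HepG2 sits a hundredfold or so below TBP, which is itself only modestly expressed. You could spend six libraries on off-target responses and random variation, and read steady H3K36me2 as compensation. Nobody has settled whether the knockout reports reflect stock differences, leftover protein or artefact, so I would proceed in this order.

1. Obtain two independent control RNA-seq datasets for HepG2. Divide each target's value by the sum for protein-coding genes, multiply by 1,000,000 and set the result beside TBP. Less than about 1 part per million is a warning, whatever the percentile rank.

2. Test the cells you were given, as this determines the design. Run RT-qPCR and westerns for all three enzymes alongside cells known to express them. Include reactions without reverse transcriptase and look at the Ct values themselves.

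3. Decide which arms survive. Low RNA does not exclude protein, so keep NSD1 if you see a band at the right size that your siRNAs eliminate. Drop anything undetectable.

4. If only NSD2 and ASH1L pass, use the six freed libraries for two double knockdowns in triplicate, each with a different siRNA pair. Top up the singles with non-targeting siRNA so that every well gets the same total. This addresses your question about shared genes.

5. Pursue NSD1 in an expressing line, or restore it in HepG2 beside a catalytically inactive version. Other liver cancer lines may well have it, so check them individually.

6. Allow for NSD2 depletion having a larger effect when NSD1 is missing. This is an inference to test, and the targets may not carry over to hepatocytes expressing both.

7. Submit RNA only after showing that each target dropped from a clear baseline and blotting H3K36me2 against total H3. Require both siRNAs to agree on key genes, or confirm them by rescue.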